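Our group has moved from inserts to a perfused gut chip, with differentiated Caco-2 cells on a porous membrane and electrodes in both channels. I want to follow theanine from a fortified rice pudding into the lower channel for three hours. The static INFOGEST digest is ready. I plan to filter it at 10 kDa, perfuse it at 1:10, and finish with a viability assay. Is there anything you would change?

Use a 3 kDa filter. Removing intact enzymes at 10 kDa can still leave a digest that opens the barrier while viability looks normal, so leaked theanine would pass for absorption. The tighter cutoff generally protects monolayers at 1:10, whereas 1:5 depends on the food.

Results vary between laboratories and flow may matter, so pilot your chip. Read resistance immediately before and after three hours of exposure. Require the after/before ratio and viability each to reach 80% of the values in medium-only chips, and dilute further if either falls short.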